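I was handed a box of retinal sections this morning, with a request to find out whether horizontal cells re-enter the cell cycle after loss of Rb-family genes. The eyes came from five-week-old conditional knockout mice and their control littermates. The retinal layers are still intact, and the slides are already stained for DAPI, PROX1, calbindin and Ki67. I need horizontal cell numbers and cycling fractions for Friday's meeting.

These are mouse retinas, which matters for how I read PROX1. In RB1-deficient human tissue, dividing cone precursors can carry it, and I would need a cone marker in the same cell to exclude them. Rb-family loss in mice does not produce that cone overgrowth, and the interneurons themselves can proliferate.

I will use the slides as stained. I will count PROX1-positive, calbindin-positive cells beside the outer plexiform layer, confirm Ki67 within each nucleus through the stack, and report the total and the Ki67-positive fraction for each animal.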